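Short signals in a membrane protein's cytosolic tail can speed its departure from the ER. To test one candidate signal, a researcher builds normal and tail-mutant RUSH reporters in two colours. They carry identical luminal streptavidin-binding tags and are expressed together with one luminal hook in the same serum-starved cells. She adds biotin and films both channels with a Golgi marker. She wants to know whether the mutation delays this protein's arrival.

Most people would simply compare arrival half-times, and here that is correct. A second release system and an untriggered endogenous cargo become necessary when claiming that a treatment slows export generally, since the treatment might instead slow biotin uptake or unhooking. These reporters share the same cells, biotin exposure and hook, and the mutation lies across the membrane from the binding tag.

Scale each Golgi trace from baseline to peak, fit 1 − exp(−kt), and calculate ln(2)/k. Report the within-cell ratio of mutant to normal half-times, with a confidence interval across independent experiments.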